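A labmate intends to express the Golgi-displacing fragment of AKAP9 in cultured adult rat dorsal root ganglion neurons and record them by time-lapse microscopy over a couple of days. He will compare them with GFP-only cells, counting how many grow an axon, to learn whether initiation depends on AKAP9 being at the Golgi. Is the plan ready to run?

Not yet. The fragment cuts long-term survival in these neurons, so his movies could show dying cells that look like initiation failures. He should save it for short readouts in healthy cells and start the long recordings with CRISPR knockout, verifying depletion by staining and including a non-targeting guide. Initiation should be scored among living neurons, with deaths counted apart. Knockout might only delay the harm, since it is unsettled whether the fragment or the loss of Golgi AKAP9 is responsible. He should claim a defect only if knockouts survive as well as controls.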